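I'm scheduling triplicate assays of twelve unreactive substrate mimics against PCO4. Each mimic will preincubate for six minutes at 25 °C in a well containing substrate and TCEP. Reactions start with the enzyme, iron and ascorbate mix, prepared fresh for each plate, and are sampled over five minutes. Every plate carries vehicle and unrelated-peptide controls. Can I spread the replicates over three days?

Ageing ascorbate would be the usual concern across days, but you make that mix fresh. The word that caught my eye was "preincubate", since an enzyme left with a false substrate can carry the effects into the measurement. PCO4 treated that way can run several times faster, probably because it lingers in a more active shape. An inhibitor can then score as an activator in every replicate.

That requires contact between enzyme and mimic during the wait, and your wells contain no enzyme until the start. PCO4 meets both peptides at once, which is the right order for a screen. Exposing it to mimic beforehand would be a separate experiment.

So keep your schedule. Run one complete replicate daily, divide each initial rate by that plate's vehicle rate, and take forward the mimics whose ratios fall below one by more than the control scatter.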